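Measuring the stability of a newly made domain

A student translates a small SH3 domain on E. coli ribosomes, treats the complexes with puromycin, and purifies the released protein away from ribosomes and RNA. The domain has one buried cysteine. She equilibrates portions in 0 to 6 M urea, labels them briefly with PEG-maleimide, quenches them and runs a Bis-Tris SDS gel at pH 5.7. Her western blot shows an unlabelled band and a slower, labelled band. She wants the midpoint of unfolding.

Most people would first draw two level rows of boxes across the blot, one for each species, and compare their intensities. Here that is the right approach.

Level boxes become unreliable when the chain is still joined to tRNA. On low-pH Bis-Tris gels, peptidyl-tRNA from stalled ribosomes can run faster after incubation at intermediate urea concentrations, despite the SDS. RNase A digestion restores uniform migration, so that dip reflects the attached tRNA and is no evidence of unfolding or cleavage. This student's protein, however, was released and purified before it met urea. It carries no tRNA, so the shift is not expected and a digested series would add nothing.

She should subtract background, stay within the blot's linear range, and calculate f = labelled/(labelled + unlabelled) for each lane. She then fits f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b the amplitude, m the denaturant dependence and C the midpoint she wants. With no ribosomes to dissociate, she can use the whole urea range.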